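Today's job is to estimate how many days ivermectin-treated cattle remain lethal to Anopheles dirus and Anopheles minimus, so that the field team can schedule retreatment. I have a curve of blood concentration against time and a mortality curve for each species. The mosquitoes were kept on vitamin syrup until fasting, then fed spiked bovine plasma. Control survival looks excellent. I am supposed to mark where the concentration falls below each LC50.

Those meals contained no red cells. Plasma understates ivermectin's killing of An. dirus and overstates it for An. minimus, so my two durations could err in opposite directions despite excellent controls. Prolonged vitamins would further shorten the An. dirus estimate by inflating its LC50.

Before scheduling anything, I will remeasure both curves in fresh cattle blood. Adults will receive 5% multivitamin syrup with 5% sucrose for their first 48 hours, then 10% sucrose. That avoids most of the inflation and may improve survival, which I will check against sucrose-only siblings.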